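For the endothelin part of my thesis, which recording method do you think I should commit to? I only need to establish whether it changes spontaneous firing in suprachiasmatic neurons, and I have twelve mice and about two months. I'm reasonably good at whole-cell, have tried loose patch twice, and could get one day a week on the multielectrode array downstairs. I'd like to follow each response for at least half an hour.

I'd commit to loose patch. It measures exactly what you need and leaves the cell's contents intact, whereas spontaneous firing in small SCN neurons often runs down during whole-cell recording, well within your half hour. With your patching experience, you should pick it up in a few sessions.

With any method, start endothelin-1 at about 200 pM. It constricts vessels even in slices, and from around 1 nM the movement can pull a cell away and mimic inhibition. The threshold may differ in the SCN, so image a nearby vessel during your pilots and use the highest concentration that leaves it unchanged and the recording stable.

Use 3 to 5 MΩ pipettes filled with ACSF, aim for seals of roughly 10 to 50 MΩ, and keep the holding current at zero so you don't drive firing. At 32 to 34 °C, take ten minutes of stable baseline, apply endothelin-1 for five, and follow it for thirty. Use one application per slice, because it washes out poorly, and record at a consistent zeitgeber time, ideally the middle of the light phase when firing is high.

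You'll only get about two useful SCN slices per mouse, so practice on spare tissue if you can. Allow two mice for piloting, eight for endothelin and vehicle in paired slices, and two in reserve. That gives only about eight cells per group, enough for a large, consistent effect, so add a second pipette if your rig allows. Compare changes from baseline with mouse as the unit, and plot every cell, since opposite responses can cancel.

Choose cells away from vessels, and monitor spike amplitude and seal resistance. Spikes that shrink into the noise suggest movement, while full-sized spikes becoming less frequent suggest real inhibition. If cells fall silent at nanomolar doses, repeat at 200 pM or less before interpreting it, since vehicle controls can't exclude a vascular artifact.

If you can't hold cells for 45 minutes after the two pilot mice, move to the array. It would also be my first choice if someone downstairs already gets good acute SCN recordings and will help, since many units per slice would reveal a minority of responders.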